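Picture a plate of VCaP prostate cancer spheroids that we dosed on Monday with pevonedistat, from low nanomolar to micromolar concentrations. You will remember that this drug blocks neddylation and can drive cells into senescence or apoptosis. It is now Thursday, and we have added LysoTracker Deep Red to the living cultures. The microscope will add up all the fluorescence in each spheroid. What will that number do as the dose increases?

Many of you will draw a hill, reasoning that senescent cells gain lysosomes and dead cells lose them. But think about what we are adding up. This dye gathers in the living outer shell. Since Monday, the controls have kept growing, and the arrested spheroids have fallen behind. They may glow slightly more per pixel, but they have far fewer pixels. So draw a downhill curve, just as you would for ATP.

Now, where does it fall? Put the midpoint beside the ATP midpoint. If you wait for strong caspase staining or crumbling edges, you can land severalfold too high, because lost growth already costs signal.

To test your sketch, divide each total by the vehicle total and find the dose halfway between the upper and lower plateaus. If there are two steps, handle each separately. Then measure ATP in those very wells and look for agreement within about twofold. Do make that check, because our knowledge covers only a few drugs over a few days, and longer exposures might let senescence matter more.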